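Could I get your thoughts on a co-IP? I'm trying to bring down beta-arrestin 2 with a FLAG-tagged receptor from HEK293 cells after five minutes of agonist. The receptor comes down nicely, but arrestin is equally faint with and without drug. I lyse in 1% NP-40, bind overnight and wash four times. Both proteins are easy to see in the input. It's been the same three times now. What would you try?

I would crosslink before lysis. Receptor-arrestin complexes often fall apart in detergent, and overnight binding in 1% NP-40 followed by four washes could easily leave only background.

Stimulate at 37°C in HEPES-buffered saline, avoiding Tris or culture medium because their amines consume the crosslinker. Add DSP to 1 to 2 mM from a fresh stock in dry DMSO, and rock for 30 minutes at room temperature with agonist still present. Quench with 50 mM Tris, pH 7.5, for 15 minutes. Lyse in 0.5 to 1% dodecyl maltoside with protease and phosphatase inhibitors and no reducing agent, bind for one to two hours at 4°C, and wash three times quickly. Keep agonist in the buffers throughout.

Elute with FLAG peptide, since antibody heavy chain runs close to arrestin at about 50 kDa and could even be your faint band. Then cleave the crosslinks in sample buffer with 50 to 100 mM DTT for 30 minutes at 37°C. Avoid boiling, which aggregates many receptors.

For the first attempt, compare 0, 2, 5 and 15 minutes of saturating agonist, plus a five-minute sample without DSP. Include cells lacking FLAG receptor, because an equally strong band there means your current signal is nonspecific. A tagged vasopressin V2 receptor makes a good positive control, as it holds arrestin much more tightly than receptors such as the beta-2 adrenergic.

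If V2 works and yours does not, receptor phosphorylation may be limiting, so coexpress GRK2. Also check surface expression by staining unpermeabilized cells, if the tag is extracellular. Receptor trapped in the ER precipitates perfectly well but may never respond to drug, and transfecting less DNA often helps. A quick signaling assay will confirm that the agonist is active.

If the co-IP stays flat after that, move to BRET or NanoBiT, which detect transient recruitment in living cells.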